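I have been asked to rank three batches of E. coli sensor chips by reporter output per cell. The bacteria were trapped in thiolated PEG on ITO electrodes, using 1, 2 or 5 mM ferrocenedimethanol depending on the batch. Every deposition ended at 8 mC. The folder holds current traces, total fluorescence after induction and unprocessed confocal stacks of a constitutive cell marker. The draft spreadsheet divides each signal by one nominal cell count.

My ranking depends on that denominator, and a shared charge does not justify it. Bacteria probably turn oxidized mediator back to its reduced form before it can link thiols. Current then keeps flowing, but gel grows only if oxidant arrives faster than the cells remove it. I should expect little gel at 1 mM and marginal trapping at 2 mM, even from a modest inoculum. Those chips could look like poor reporters simply because they hold few cells.

I will count cells in the stacks, scale to the area read for fluorescence, and divide each background-corrected signal by its own count. Nearly empty chips get flagged as fabrication failures. I will also plot counts by concentration and ask about loading delays, because settling changes capture too.

For replacements, I will request 5 mM, +0.8 V, a fixed delay and about 0.1% labeled PEG so that the gel itself is visible. The boundary near 2 mM rests on one formulation, so our images will decide which chips are usable.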